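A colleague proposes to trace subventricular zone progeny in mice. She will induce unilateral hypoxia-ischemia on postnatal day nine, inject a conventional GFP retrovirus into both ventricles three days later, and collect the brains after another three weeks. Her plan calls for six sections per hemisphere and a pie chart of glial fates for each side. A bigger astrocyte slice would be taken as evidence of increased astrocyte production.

She should first count all labeled cells in matched sections from a few mice, at 48 hours after injection and at the endpoint, and divide injured by contralateral counts to get R. Hypoxia-only shams will show whether the opposite side is a sound control.

Rats injured on day six and injected on day eight have fewer labeled cells on the injured side. Why should that be? My best guess is that injury thins out the dividing progenitors the virus needs. Will mice on her schedule do the same? They might, and I would provisionally allow for it, but her pilot has to answer that before she adds animals.

The pie charts conceal the totals. She needs counts per matched section beside them, because the astrocyte count ratio equals R × (injured share / contralateral share), taken from one region and time. A doubled share with an R of 0.5 would mean no gain.

She should keep six sections per side if endpoint R is close to 1, and try about 6/R injured sections if it is low.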